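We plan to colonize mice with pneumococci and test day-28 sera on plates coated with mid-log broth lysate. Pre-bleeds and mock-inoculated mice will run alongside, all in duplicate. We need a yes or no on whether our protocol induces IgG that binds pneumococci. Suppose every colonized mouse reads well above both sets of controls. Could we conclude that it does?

Your test material comes from a different growth state than the one the animals encounter. That can leave antibodies undetected, because cells living differently make different targets. With pneumococci, carriage sera react less with broth lysate than with biofilm lysate from a good biofilm former, probably because colonizing cells themselves grow in biofilms. A blank result, or a tie between colonized groups, would therefore need testing on both coatings.

But consider the direction of that error alongside your question. Missing targets lower the signal. They can't create a rise over pre-bleeds and mock-inoculated animals. You may well be seeing only part of the response, but you are asking whether one exists, and part is enough to establish that.

So yes, that result would support your conclusion. Use the broth lysate as planned, and report that colonization induced IgG reactive with it.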